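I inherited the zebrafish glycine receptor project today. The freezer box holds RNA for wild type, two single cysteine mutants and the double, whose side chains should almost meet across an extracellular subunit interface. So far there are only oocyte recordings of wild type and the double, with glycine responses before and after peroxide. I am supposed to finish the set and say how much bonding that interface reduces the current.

My first impulse is to divide by wild type and be done. But what would that miss? Wild type has neither new cysteine, and peroxide can knock out a good deal of current through just one of them. I would be counting that damage as crosslinking.

So I need the singles under 0.045% peroxide for three minutes, followed by a minute of wash and two in 10 mM DTT. If either drops further than wild type and stays down, I have a side reaction.

I would rather avoid that damage than correct for it. After checking for preformed bonds with DTT alone, I will give fresh oocytes 1 µM copper sulfate for about 40 seconds, wash, and apply DTT for a minute. Ideally only the double changes, holds through the wash and then recovers. That dose comes from one pair in ENaC and my receptor may respond to copper itself, so wild type goes first.

Using after-to-before current ratios, I will calculate whole-cell inhibition as 1 − R_double × R_wildtype / (R_single1 × R_single2), and quote the reagent that leaves my controls steadiest.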